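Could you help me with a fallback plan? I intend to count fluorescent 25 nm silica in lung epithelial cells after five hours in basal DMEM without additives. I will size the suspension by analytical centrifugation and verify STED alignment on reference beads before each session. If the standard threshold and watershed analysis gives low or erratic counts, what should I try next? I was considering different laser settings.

Misalignment would be most people's first suspect, but your reference beads will take care of that. What your plan leaves untested is whether the things being counted remain apart at their destination.

Once several units produce one indivisible signal, you infer too few of them, each too large. Physiologists face this at overactive fly nerve terminals, where vesicles probably discharge together. Taking the combined response for one vesicle makes the number released per stimulus come out too low.

For you, the oversized event would be a bright patch of many particles, and scoring it once would suggest poor uptake. Turning down the laser would only make the lone particles disappear.

I would change the exposure, preferably before the first run. Silica in serum-free medium can agglomerate into micrometre-sized patches on cells even when centrifugation and light scattering show good dispersion. The patches saturate the detector and offer the watershed no valleys to follow. Dilute your stock just before use into DMEM with 10% fetal bovine serum, starting near 1.2 µg/mL. Incubate for five hours, wash twice and fix. Then let images of those cells decide whether dispersion is adequate, and try a lower dose if large patches persist.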